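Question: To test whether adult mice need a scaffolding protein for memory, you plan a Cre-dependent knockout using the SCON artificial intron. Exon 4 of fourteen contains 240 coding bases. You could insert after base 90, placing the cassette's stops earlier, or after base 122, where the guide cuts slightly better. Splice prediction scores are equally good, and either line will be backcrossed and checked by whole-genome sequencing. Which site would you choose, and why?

Model answer: Off-target editing is the familiar concern when choosing guides, but backcrossing and sequencing cover it for both.

What matters more is that each design puts its stop codons between a strong splice donor and a native acceptor farther along. Any sequence in that position can be treated as an intron, and stops that are spliced away never reach a ribosome.

SCON's donor survives Cre, and exon 5 offers the acceptor. Joining them would delete 150 coding bases at the first site or 118 at the second. Losing 150 removes 50 amino acids and leaves the rest of the protein intact. If that protein works, normal memory would wrongly suggest that the gene is unnecessary. Losing 118 shifts the frame, so either retention or skipping should disrupt the protein.

I would choose base 122, after confirming that a direct join to exon 5 creates an early stop. The downstream portion of a split exon can be missing from some transcripts even without Cre, and from essentially all after it, and prediction scores can miss this. Because laboratories' results are mixed and its frequency is unknown, I would test the finished allele. Using wild-type, unrecombined and recombined brain, I would sequence RT-PCR products running from exon 3 to several later exons. I would then measure intact message by qPCR across the junction of the 118-base portion with exon 5, since a distant assay also counts skipped transcripts.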